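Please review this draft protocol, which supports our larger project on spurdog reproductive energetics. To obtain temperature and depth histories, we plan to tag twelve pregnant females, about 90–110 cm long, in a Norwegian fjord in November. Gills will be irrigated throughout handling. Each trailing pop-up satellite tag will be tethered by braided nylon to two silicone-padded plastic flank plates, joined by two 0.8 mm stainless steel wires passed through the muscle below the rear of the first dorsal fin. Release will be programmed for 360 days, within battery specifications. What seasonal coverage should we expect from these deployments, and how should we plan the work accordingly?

On paper, we get November to the following late October or November. The battery covers that, so we need to ask whether the tags will stay on living fish that long.

Irrigated gills and cool November conditions make heavy handling mortality unlikely. Females of 90–110 cm weigh several kilograms and should be able to tow a tag, although at some energetic cost. Norwegian fjords are shallower than typical tag pressure limits. Steep walls may obstruct satellite transmission, but that should leave scattered gaps without removing whole seasons.

Now we follow the load. A buoyant, trailing tag tugs on its tether with every tailbeat, and if we assume roughly one beat every one to two seconds, we get 15–30 million cycles in a year. The silicone pads spread pressure on the skin, but the backward pull is largely carried by two 0.8 mm wires bearing on muscle, with no skeletal anchor. Thin wires under repeated load can migrate through tissue, and a position at the rear of the fin leaves little firm structure behind them. Any loosening lets the plates rock, flexing the wires and chafing the nylon. Stainless steel is also prone to crevice corrosion in oxygen-poor seawater beneath plates. The second wire offers limited insurance, since it ages alongside the first and inherits the whole load.

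These processes accumulate, so our losses would fall disproportionately in the later seasons. With all twelve starting in November, we could obtain excellent winter records and almost nothing for late summer and autumn, when the upper water is warmest. Extrapolating from those records would bias an annual energy budget. A retention time of several months is our mechanical guess, but nothing in the protocol supports a full year.

Premature detachment is thus a substantial risk. We should plan on good winter coverage, thinning through spring, with any full-year records a bonus. We would deploy about half the tags in November and the rest on pregnant females in late spring, which their nearly two-year gestation allows provided we can catch them, and restrict energetic estimates to seasons with several fish recorded.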